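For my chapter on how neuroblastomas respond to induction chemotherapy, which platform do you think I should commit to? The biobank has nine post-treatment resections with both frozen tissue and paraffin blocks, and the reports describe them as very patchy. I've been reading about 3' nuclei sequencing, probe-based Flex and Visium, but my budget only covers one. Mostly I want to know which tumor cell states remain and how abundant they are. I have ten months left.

I would commit to Flex, using nuclei from the paraffin blocks. Identifying states and counting them requires single-cell resolution, and the blocks let you see where viable tumor remains before spending anything. Treated neuroblastoma is often largely necrosis, fibrosis and calcification, so a frozen piece taken blind may contain very little tumor. Flex also tolerates fragmented RNA, and multiplexing keeps the cost down.

Have a pathologist mark viable areas on fresh H&E sections, ideally two or three regions per patient, including differentiated ones. Check RNA quality, preferring a DV200 above roughly 30%. Start with about two 25 to 50 µm curls per block, or cores where tumor is sparse, and aim for 5,000 to 10,000 nuclei per sample at 10,000 to 20,000 read pairs each. Ask now whether any blocks were acid decalcified, since that can ruin the RNA.

Pilot one good and one poor block within two months, and finish sequencing by month five to leave time for analysis and writing. Check that the probes cover your adrenergic and mesenchymal signatures. Mesenchymal-like tumor cells are hard to separate from Schwann cells and fibroblasts, so request the clinical copy number results to compare with your inferred profiles. Report each state as a fraction of tumor nuclei per patient, and check the main findings by staining adjacent sections, including PHOX2B, because isolation biases recovery. The usual 5% mitochondrial cutoff can also bias counts by removing tumor that was dying in the patient. This may not carry over to Flex, so see what it removes in your pilot, and if that includes tumor nuclei with good counts, add a cleaved caspase-3 stain and report abundance with and without them.

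I would switch to 3' nuclei sequencing if the blocks fail and frozen sections show viable tumor. It also provides some allele information for identifying malignant cells, which Flex lacks. Visium is better if location becomes your main question, but standard spots mix cells, and HD adds cost and segmentation work.

With only post-treatment samples, you can describe what remains but cannot show that chemotherapy enriched it, so frame the chapter around residual disease and use published diagnostic samples as a cautious comparison.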